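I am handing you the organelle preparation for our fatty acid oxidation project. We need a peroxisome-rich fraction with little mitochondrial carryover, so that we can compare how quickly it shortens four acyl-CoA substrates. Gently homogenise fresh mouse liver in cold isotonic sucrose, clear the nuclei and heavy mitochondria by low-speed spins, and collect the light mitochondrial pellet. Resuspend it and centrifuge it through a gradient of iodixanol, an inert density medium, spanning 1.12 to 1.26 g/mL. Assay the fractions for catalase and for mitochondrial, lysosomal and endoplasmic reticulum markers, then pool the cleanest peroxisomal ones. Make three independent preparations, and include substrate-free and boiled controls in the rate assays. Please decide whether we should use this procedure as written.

I recognise this as the classic rat liver scheme, so I need to consider whether mouse liver gives it the same things to work with. Peroxisomes must be plentiful, survive homogenisation, sediment in the light mitochondrial pellet and band below the contaminants. In a tissue with sparse, tiny peroxisomes, that could easily fail. Mouse hepatocytes, though, have abundant peroxisomes of similar size, with urate oxidase cores like the rat's. That is background knowledge about the tissue, and it leaves me no reason to distrust the transfer.

Does the medium preserve the separation? In sucrose gradients, lysosomes overlap badly with peroxisomes, which is why older procedures lightened them by pretreating the animals. In iodixanol, as I know the system, liver peroxisomes band around 1.18 to 1.23 g/mL, with mitochondria nearer 1.14 to 1.16 and most lysosomes and reticulum lighter still. The proposed range covers that separation, although reports of how clean it is are mixed. Since pooling follows measured markers, a modest shift in density would not mislead me.

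Breakage could confuse the catalase profile, because peroxisomes are fragile and leak the enzyme. But released catalase should mostly stay in the supernatant or near the loading zone, well away from the dense peak. Some thiolase may leak too, lowering absolute rates. Fresh tissue and gentle, cold handling already limit that, and all four substrates can be compared within each of the three preparations.

What about residual mitochondria oxidising some substrates faster than others? Boiled and substrate-free controls would not reveal that. However, carryover is measured directly, only the cleanest fractions are pooled, and intact mitochondria need carnitine to import acyl-CoA chains, while the tissue's soluble carnitine will largely have washed away. A small amount of broken mitochondria is unlikely to dominate the rates. Reticulum, which could consume substrate by hydrolysis, is tracked as well.

I cannot find a failure that is both plausible here and left unaddressed, and I am quite confident this will yield the enriched fraction we need. I will use the procedure as written.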